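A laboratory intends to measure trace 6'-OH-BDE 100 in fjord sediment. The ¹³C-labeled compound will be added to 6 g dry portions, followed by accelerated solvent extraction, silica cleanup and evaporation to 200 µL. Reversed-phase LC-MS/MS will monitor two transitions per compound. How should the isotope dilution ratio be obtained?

Physical loss during cleanup is the obvious concern, but the label goes in first and is lost in proportion.

Less obvious is the exposure to heat before identification. Procedures that supply energy or catalysis can generate new forms, making a sample look more varied than it was. Amplifying unspliced bZIP60 template from plants, for example, can yield an apparently spliced product, probably through miscopying at hairpins.

Here a form generated by extraction would resemble an unrelated contaminant. Omitting it would sacrifice analyte signal and could turn weak positives into nondetects.

Such a form is known: native and labeled 6'-OH-BDE 100 each produce an unidentified OH-pentaBDE with slightly shorter retention, and accelerated solvent extraction favors it. Determine its offset from an extracted matrix spike and a solvent standard. Position both peaks by the labeled channel in every injection, admitting only native peaks that coelute and show the confirmation transition. For standards, blanks and samples, divide the combined native parent and product areas by the combined labeled areas.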